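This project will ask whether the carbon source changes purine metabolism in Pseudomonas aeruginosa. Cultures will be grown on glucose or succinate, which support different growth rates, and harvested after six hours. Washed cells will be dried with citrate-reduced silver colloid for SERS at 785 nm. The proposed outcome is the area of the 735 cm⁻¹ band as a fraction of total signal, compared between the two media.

Conventionally, the whole signal would be treated as purines, but drying appears to liberate cellular pyocyanin that washing cannot remove. This can dominate during late exponential growth, whatever the broth colour, and lower our ratio without any purine change.

We will therefore first sample early exponential, late exponential and stationary cultures in each medium, at equal density, on three days. Whole spectra will be checked against pyocyanin and nucleobase standards, with final-wash and undried controls. Because published timing is thinly supported, these data will select a shared phase with negligible pigment signal. If none exists, we will not interpret the ratio as purine metabolism.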